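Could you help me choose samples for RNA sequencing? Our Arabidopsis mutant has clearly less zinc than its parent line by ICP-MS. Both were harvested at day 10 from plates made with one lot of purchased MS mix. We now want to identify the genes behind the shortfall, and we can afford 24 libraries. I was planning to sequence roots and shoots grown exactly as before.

A seedling's zinc content arises from its genotype acting on a particular medium, including any chelators present. Purchased MS may carry citrate, which the standard recipe lacks, at something like 50 µM. This can reduce seedling iron and affect zinc unequally across genotypes, even within one lot. Your libraries could therefore capture a citrate response that you would mistake for a constant defect.

Settle this before sequencing. Request the mix's full composition, and assemble standard MS from separate salts. Supplement portions with 0, 50 and 100 µM citrate, all at pH 5.7, and pour your purchased medium alongside. For each genotype and medium, measure zinc and iron in at least three pools of about 200 ten-day-old seedlings. Compare mutant-to-parent ratios and test whether genotype interacts with citrate. Support for this effect is narrow, so your mutant may be unaffected.

If citrate recreates the shortfall, sequence two genotypes, two tissues and three replicates on homemade medium with and without citrate, which uses 24 libraries. If the ratio holds everywhere, spend them all on the citrate-free baseline.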